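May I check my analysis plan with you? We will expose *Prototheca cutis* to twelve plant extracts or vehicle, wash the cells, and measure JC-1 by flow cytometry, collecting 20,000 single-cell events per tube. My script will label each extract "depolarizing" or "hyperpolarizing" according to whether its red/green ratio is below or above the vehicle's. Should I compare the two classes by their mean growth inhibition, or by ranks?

Unequal growth might seem likely to distort the fluorescence totals, but you are measuring cell by cell, so having fewer cells won't itself lower the signal.

My concern is that the script turns an optical change into a biological label using a rule untested in your organism. When such a rule fails, every later statistic inherits the mistake. An extract that collapses the potential could land in your hyperpolarizing class, and neither means nor ranks would reveal it.

In *P. wickerhamii*, the depolarizer CCCP can send the JC-1 ratio up. Support for this is limited and there is no established explanation, so for *P. cutis* it is a possibility to check.

Add a CCCP dilution series to each staining batch, plus extract-treated cells without dye for background subtraction. Have the script evaluate CCCP first. Unless its ratio is clearly below the vehicle's, output only "ratio increased" or "ratio decreased", meaning a possible mitochondrial perturbation of undetermined direction. You can still relate those ratios to growth by rank correlation. Restore the physiological labels only when CCCP behaves conventionally and a second probe, with its own successful uncoupler control, agrees.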